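What do you really measure when you subtract a treated group from a control? Take a bottle of oxygenated lake water and add BES to stop its methanogens. Methane production can actually go up, possibly because photosynthetic bacteria respond to the compound. Your subtraction then shortchanges the methanogens.

Now give a mouse an inhibitor of certain kinases that work downstream of parathyroid hormone. Its kidney responds more strongly than you predicted, probably because the drug also raises the hormone itself. The errors run in opposite directions, but both times something you weren't aiming at has answered. Keep that in mind for this problem.

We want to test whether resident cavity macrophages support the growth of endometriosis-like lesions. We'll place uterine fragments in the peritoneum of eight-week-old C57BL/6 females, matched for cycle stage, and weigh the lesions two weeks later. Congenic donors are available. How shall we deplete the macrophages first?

You'll suggest clodronate liposomes, injected locally. So ask who else could answer. Any macrophage that swallows them is at risk, and cavity fluid drains through lymph to blood, and so past the liver's Kupffer cells. Those are our counterpart to the lake's other bacteria. If they or omental macrophages favour lesions, we'll overstate the cavity's importance, and if they oppose lesions, we'll understate it.

Would a tiny dose help? Use 0.0625 mg, because it removes cavity residents without overt neutrophilia. But expect to lose most Kupffer cells by the next day, and probably some omental macrophages. Replacements can bring liver numbers back, initially without TIM4. So sample all three sites at 24 hours, implantation and endpoint, count Kupffer cells without requiring TIM4, and then ask what fraction carry it. Finally, return 100,000–200,000 congenic cavity macrophages to one group on day eight and test for rescue, checking the omentum too, since donor cells also settle there.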